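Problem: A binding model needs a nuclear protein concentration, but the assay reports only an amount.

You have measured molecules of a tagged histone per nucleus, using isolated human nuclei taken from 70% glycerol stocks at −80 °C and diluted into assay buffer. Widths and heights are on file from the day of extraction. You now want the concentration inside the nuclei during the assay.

Dividing by the volume on file could give less than half the true concentration. After this storage, nuclei can stay roughly a quarter smaller across and a third shorter despite dilution, losing around 60% of their volume.

Instead, collect calibrated image stacks of at least 20 thawed nuclei, matching the assay's buffer, surface and timing. Divide molecules per nucleus by Avogadro's number and by their mean volume in litres. The expected loss is only loosely established, so use your measured volume, and label the concentration as applying to thawed nuclei.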